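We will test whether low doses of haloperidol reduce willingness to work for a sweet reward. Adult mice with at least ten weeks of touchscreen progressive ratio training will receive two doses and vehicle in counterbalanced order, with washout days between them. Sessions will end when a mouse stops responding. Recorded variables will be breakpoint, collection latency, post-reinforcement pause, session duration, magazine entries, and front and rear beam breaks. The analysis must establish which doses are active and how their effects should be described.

Trained performance and spontaneous activity will have separate predictions and separate tests. At the lower dose, we predict reduced beam activity with little change in breakpoint or latencies. Extensively practised, cued responses can withstand dopamine blockade that suppresses other movement. Because reward collection is also practised, normal collection latency will not count as evidence that locomotion is intact.

For each session, we will calculate front, rear and magazine rates as the count divided by duration in minutes. Raw totals would confuse quitting early with moving less. Each outcome will be modelled with dose and test order as fixed effects and mouse as a random effect. We will report differences from vehicle with confidence intervals.

Three rules will govern interpretation.

1. If activity falls and breakpoint holds, the dose will be classed as active. We will pilot a longer interval between injection and testing before any escalation.

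2. If breakpoint changes and activity changes only at the front, near the screen, we will describe the result as suggesting altered task engagement.

3. If breakpoint falls together with all three rates, we will suspect general motor suppression and will not attribute the result to motivation alone.

Conclusions will be checked with raclopride, which also blocks D2 receptors. It will have its own vehicle sessions, since baseline breakpoint can move between experiments by as much as a drug effect. Sample size will not be based on lever tasks, which often show greater suppression.

The predicted ordering has limited support and may vary with dose and delay, so we will plot both kinds of outcome for every condition and report exceptions. This design does not test whether training causes the difference, and reduced activity will not establish a central site of action. Extensions to briefly trained mice, more effortful responses or other drug classes will require a new pilot.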